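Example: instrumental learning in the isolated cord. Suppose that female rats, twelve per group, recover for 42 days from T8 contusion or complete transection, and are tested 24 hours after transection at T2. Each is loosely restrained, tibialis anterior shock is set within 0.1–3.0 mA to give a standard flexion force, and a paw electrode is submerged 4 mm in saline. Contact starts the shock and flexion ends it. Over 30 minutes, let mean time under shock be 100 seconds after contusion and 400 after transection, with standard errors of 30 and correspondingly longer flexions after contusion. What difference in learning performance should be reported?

The obvious reading is that the contused rats perform better. They spend 300 seconds less under shock, about 6% of the session compared with 22% after transection. The standard error of that difference is about 42 seconds, giving a t value near 7 and a 95% confidence interval of roughly 210 to 390 seconds.

Could setting the current separately for each rat have produced this gap? If the two injuries leave the legs differently reactive, the groups may well receive different currents. For that to masquerade as learning, however, the shock would have to lift the paw more effectively in one group, and calibration to a standard flexion force is what prevents this. Every rat starts with the same evoked force and the same 4 mm to clear. A single fixed current would be the less fair comparison. The outcome is also measured in seconds of contact, so current does not enter its calculation. Finally, a brisker reflex would mainly end each shock sooner, whereas the contused rats hold the leg up for longer after the shock stops, which is the response this task trains.

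The original reading therefore holds. Report better instrumental learning performance after contusion than after complete transection, with longer maintained flexions and 75% less time under shock (100 ± 30 versus 400 ± 30 seconds, mean ± standard error, twelve rats per group).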